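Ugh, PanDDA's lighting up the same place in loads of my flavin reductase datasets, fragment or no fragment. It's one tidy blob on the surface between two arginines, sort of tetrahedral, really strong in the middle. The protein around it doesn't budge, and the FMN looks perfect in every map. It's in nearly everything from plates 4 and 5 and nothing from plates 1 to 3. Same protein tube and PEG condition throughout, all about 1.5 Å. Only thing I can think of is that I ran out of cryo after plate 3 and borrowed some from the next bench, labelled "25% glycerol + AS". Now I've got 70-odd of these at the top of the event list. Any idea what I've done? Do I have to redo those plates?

That's almost certainly sulfate, with "AS" meaning ammonium sulfate, and you shouldn't need to redo the plates. A tetrahedral blob with a strong centre between two arginines fits it well, as does the timing. PanDDA flags it because your ground state is dominated by crystals without it.

1. Ask your neighbour what was in the tube, and record the concentration.
2. Model sulfate in one good dataset and refine its occupancy. At 1.5 Å, the shape should be clear.
3. Run PanDDA separately on plates 1 to 3 and plates 4 and 5, with sulfate in the second reference model. You want at least 30 or so datasets without bound fragments per group, so 70-odd should do. The blob should then largely disappear into the background.
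4. If varying occupancy leaves some events there, sort by site and deal with them together. Keep those datasets, since they may have real hits elsewhere, and glance at any blob with a different shape.

The only real cost is that sulfate could have displaced a fragment from that spot, particularly an acidic one. If you care about the site, resoak just the acidic fragments from those plates using your usual cryo. Otherwise, with the protein and FMN undisturbed, make a fresh batch of your own and carry on.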